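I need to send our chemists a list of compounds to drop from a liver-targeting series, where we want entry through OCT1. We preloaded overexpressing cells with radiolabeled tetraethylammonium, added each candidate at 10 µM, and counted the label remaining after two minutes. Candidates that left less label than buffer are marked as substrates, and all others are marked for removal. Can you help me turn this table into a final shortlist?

Measure direct uptake of the rejected candidates before dropping any. Your rule assumes that every substrate speeds probe exit. A transported compound can instead inhibit exit, leaving around twice the control amount by two minutes, even at a concentration well below its Km. If this happens because it builds up inside, your rule could discard just the compounds you want.

1. Divide each candidate's remaining counts by the buffer counts, preserving ratios above one.
2. Sort the table into faster release, no clear change and increased retention. Retest the last group first, then the unchanged group.
3. Incubate each candidate with OCT1 and empty-vector cells, wash, and quantify the candidate itself by LC-MS/MS.
4. Shortlist those with reproducible OCT1-dependent uptake, whatever they did to the label.

Retention alone does not prove transport, since a nontransported inhibitor can cause it too. An uptake inhibition assay is no substitute either, because a compound can spare probe uptake yet impede efflux. Evidence on how often substrates behave this way is sparse, so let the direct measurements decide.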